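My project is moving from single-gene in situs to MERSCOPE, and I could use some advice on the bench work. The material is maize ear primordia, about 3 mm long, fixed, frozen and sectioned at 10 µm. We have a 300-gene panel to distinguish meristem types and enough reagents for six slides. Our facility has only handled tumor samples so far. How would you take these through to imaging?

Agree with the facility beforehand that a visible section can be loaded. Their tumors turn transparent, but maize has walls that detergent and protease are unlikely to remove. That test could fail all six slides needlessly.

Spend one slide, carrying several sections, on a pilot. The following schedule comes from young wheat inflorescences and is not known to be optimal for either crop.

Start by recording unstained DAPI-channel fluorescence at 10×. Photobleach for 3–8 hours in 70% ethanol and confirm, under unchanged illumination, that it has faded. Hybridize and embed, then limit proteinase K clearing to one day at 47 °C. Leave the slide in clearing buffer lacking enzyme at 37 °C for one to four days, however it looks.

Reassess fluorescence on imaging day, since it can mask transcripts, and give bright tissue a further 3 hours of bleaching. Apply DAPI and PolyT. Proceed if staining worked and nuclei contrast well with the diminished background. Commit the remaining slides once the pilot shows plentiful transcripts, few blank barcodes and patterns matching your in situs.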